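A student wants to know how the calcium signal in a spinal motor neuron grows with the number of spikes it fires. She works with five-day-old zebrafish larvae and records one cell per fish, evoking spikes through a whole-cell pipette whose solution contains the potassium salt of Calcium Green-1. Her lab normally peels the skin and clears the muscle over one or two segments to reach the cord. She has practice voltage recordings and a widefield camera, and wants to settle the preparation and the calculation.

A fluorescence trace arises when indicator reaches a cell's cytoplasm and brightens on binding calcium. The route it takes determines both which cells appear and which tissue must be preserved.

When membrane-permeant AM dye is bathed onto larval muscle, it is thought to reach motor neurons through their peripheral axons. In that preparation, one removes only the skin and incubates for a full hour, because deeper dissection could cut the route and expose interneurons to dye.

Here the indicator is in the pipette. It diffuses directly into the soma, and the salt does not readily cross neighboring membranes. Neither loading nor selectivity depends on peripheral axons, so the usual dissection is right.

The calculation follows from what the camera collects. Write the measured brightness as M = B + kq, where B is background, k combines dye quantity and optical efficiency, and q is the calcium-dependent brightness per unit of dye. Subtracting background gives F = kq, with a resting value F0 = kq0. Therefore:

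ΔF/F = (F − F0)/F0 = (q − q0)/q0.

The unknown k cancels provided it stays constant during a sweep, which leads to this procedure.

1. Anesthetize and paralyze the larva, peel the skin, and clear the muscle over the chosen segments.
2. Obtain a whole-cell recording and wait for resting fluorescence to level off, so that k is stable.
3. Image a quiet baseline, then evoke a known number of spikes at a fixed frequency.
4. Subtract nearby background, average about ten resting frames for F0, and calculate ΔF/F.
5. Repeat with different spike counts in mixed order, allowing recovery between sweeps.
6. Confirm the cell's identity from its filled axon leaving the cord.
7. Plot peak ΔF/F against the recorded spike count, remembering that dye saturation can flatten the curve.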